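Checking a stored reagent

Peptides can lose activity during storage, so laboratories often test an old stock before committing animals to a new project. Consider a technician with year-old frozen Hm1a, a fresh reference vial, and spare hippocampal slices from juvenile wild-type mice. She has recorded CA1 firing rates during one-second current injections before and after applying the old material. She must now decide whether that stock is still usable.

Even fully active Hm1a can leave these rates unchanged, so they cannot justify discarding it. A more sensitive check uses synaptic input poised at threshold. For each cell, adjust single Schaffer collateral stimuli to evoke spikes on roughly half the trials, then apply 50 nM peptide while holding stimulus strength constant. Test old stock, fresh stock and vehicle in separate slices, with several cells for each.

Active material should raise spike probability beyond vehicle drift. Pyramidal cells and oriens interneurons both serve, and inhibition can remain intact. A positive result establishes activity, though not equal potency.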